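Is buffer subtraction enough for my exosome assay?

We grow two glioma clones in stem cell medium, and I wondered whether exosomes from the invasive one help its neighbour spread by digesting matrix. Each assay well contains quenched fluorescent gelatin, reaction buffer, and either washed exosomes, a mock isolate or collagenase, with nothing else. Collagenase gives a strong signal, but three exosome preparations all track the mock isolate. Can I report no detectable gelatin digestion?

Yes. A flat result deserves suspicion when exosomes are added to living recipients, whose own vesicles and growth factor supply may already saturate the response. In that case you would reduce secretion with a non-toxic GW4869 dose and look for rescue by donor exosomes.

Your wells hold only substrate, buffer and sample, so there is no recipient secretion to suppress. Subtract the mock isolate's fluorescence slope from each exosome slope, and report the mean difference with its uncertainty. Limit the conclusion to gelatin digestion at that dose, since you have not measured migration.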